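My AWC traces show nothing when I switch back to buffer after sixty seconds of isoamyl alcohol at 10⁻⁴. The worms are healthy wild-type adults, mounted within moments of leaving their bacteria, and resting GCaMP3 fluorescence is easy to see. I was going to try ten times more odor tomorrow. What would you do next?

Traces like these arise when worms are imaged just after eating, which can silence AWC's removal response even on a working rig. More odor is therefore unlikely to help. Keep your dilution and move the animals to unseeded agar beforehand. Stimulate separate sets after 15, 30, 60 and 120 total minutes without food, then settle on the earliest time that works consistently. Experience varies between labs, so check this explanation with fed worms in that same session. If only the starved ones respond, your indicator and delivery are fine.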